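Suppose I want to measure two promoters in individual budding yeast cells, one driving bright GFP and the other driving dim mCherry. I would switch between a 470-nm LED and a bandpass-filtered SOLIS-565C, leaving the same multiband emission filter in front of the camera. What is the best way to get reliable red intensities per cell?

Image GFP-only yeast and matched untagged yeast under both LEDs, after fitting a 450-nm excitation longpass as a low-cost safeguard. Your yellow-green LED also produces light around 425 nm, which can cross its bandpass and might, though this is unconfirmed, excite enough GFP to pass for weak mCherry.

Subtract the untagged reading, then rescale the 565-nm residue to your reporter strain's GFP brightness. If it matters beside mCherry, remove the longpass and repeat, reading a rise beyond normal filter loss as violet leakage. If it is insignificant, report background-subtracted red intensities without unmixing.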